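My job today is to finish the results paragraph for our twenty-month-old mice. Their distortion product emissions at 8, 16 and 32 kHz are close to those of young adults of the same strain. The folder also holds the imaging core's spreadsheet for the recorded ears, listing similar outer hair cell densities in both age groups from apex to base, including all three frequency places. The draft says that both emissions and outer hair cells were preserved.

I would question that sentence if it rested on emissions alone, because old mice can keep strong responses after losing half or more of their apical outer hair cells. Here the cells were counted in the recorded ears, the apex was included, and the young reference is the same strain. The survival claim has its own evidence.

I will keep the conclusion, give amplitudes and densities with their uncertainty, and state the ages, stimulus levels and places examined. The paragraph can go to my coauthors without another experiment.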